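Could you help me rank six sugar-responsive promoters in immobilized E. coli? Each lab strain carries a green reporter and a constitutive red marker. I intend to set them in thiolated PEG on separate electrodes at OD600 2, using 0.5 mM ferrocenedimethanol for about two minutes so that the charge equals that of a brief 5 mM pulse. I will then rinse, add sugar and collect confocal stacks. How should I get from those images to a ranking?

Your ranking needs well-populated gels, so change the deposition first. At 0.5 mM, charge accumulates over two minutes while the layer of trapped E. coli hardly grows. Even 2 mM traps weakly, whereas 5 mM traps strongly. As planned, you would have few cells to measure.

1. Start with 5 mM mediator and 50 mg/mL 4-arm thiolated PEG in pH 7.4 phosphate buffer, on indium tin oxide at +0.8 V.
2. Give every strain the same interval between loading and deposition. Over a bottom electrode, half an hour of settling raises the trapped-cell signal severalfold or more, which could pass for a stronger promoter in total green fluorescence.

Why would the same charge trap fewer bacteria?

The loss is clear, but its cause is not. The cells might reduce the oxidized mediator, letting it carry current without forming crosslinks, or they might obstruct crosslinking directly. There is slight evidence that gel forms at 0.5 mM with polymer beads in place of cells, which points to the cells without identifying a mechanism.

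3. If you still want less mediator, deposit your cells at that concentration and at 5 mM to equal charge. Rinse, and compare thickness and red signal in the stacks. Include 0.1% of the PEG with a label distinct from both cell colors, since cell positions cannot show empty gel. Keep the lower concentration if both measures match, and add mediator if it is much worse.
4. With enough mediator, set thickness by time. Expect about 60 µm after 60 s at 5 mM. Growth slows and seldom passes 100 µm.
5. Induce the rinsed gels, subtract background, and divide green by red signal within the cells. Rank the promoters on that ratio, alongside uninduced controls.

For this ranking, drop the 0.5 mM plan and make all six sets of gels at 5 mM.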